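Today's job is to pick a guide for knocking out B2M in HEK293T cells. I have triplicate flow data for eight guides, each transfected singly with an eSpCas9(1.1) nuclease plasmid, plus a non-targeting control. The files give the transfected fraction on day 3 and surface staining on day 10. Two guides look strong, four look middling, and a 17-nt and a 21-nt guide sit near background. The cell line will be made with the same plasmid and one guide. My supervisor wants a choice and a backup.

Is there any reason to distrust the low scores? There would be if we were going to edit with a D10A nickase pair. A guide that looks poor with a high-specificity nuclease, including a shortened or lengthened one, can work well with the matching nickase and a partner. That may be because only HNH has to cut, or because the partner compensates. For that job I would keep all eight in contention and screen pairs directly.

Our line, however, will be made with one guide and the very nuclease used in this screen. These numbers measure the activity we need, so I can rank the guides in the usual way.

1. I will check the gates and take the background fraction of B2M-negative cells from the non-targeting wells.
2. I will score each well as (day-10 knockout fraction − background) / day-3 transfected fraction, so that better delivery does not pass for better cutting.
3. I will average the three replicates for each guide and look at their spread. If the top two differ by no more than that variation, I will call them tied.
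4. I will set aside the weak guides, including the 17-nt and 21-nt ones, provided their corrected scores stay low. They performed poorly with the enzyme we will actually use.
5. I will repeat the two leaders and sequence an amplicon across each cut site, checking that the loss of staining comes with disruptive indels.
6. I will recommend the guide with the best reproducible score, using predicted off-targets to break a tie, and name the other as the backup.

My supervisor can have the provisional names today, once I have done the arithmetic. After the repeat we can sort single cells and confirm each clone by genotyping and staining. The existing screen is the right basis for this choice.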